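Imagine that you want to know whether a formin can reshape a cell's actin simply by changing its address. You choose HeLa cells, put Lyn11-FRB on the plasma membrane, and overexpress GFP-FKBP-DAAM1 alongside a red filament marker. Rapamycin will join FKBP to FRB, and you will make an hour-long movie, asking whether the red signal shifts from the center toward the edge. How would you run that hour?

With only rapamycin, you would spend it watching DAAM1 stay almost where it was, and you might wrongly call the protein inactive. The intact actin network holds back its recruitment. So take that network down by adding 500 nanomolar latrunculin A with your 1 micromolar rapamycin. In about fifteen to twenty minutes, actin has collapsed and the formin is at the membrane. Now wash out the latrunculin, keep the rapamycin at 1 micromolar, and immediately film the filaments returning. Compare that movie with cells pulsed and washed without any rapamycin.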